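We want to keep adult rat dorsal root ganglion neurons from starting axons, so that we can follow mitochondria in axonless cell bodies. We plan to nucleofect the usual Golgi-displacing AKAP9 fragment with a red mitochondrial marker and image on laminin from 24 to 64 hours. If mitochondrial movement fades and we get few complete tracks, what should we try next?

Notice that your means of holding the cells still stays active throughout a long measurement. Any harm it does accumulates, and ends up looking like biology. Yeast given mating pheromone with sorbitol often die, for unknown reasons, and because dead cells stop making reporters, they seem to have shut off a signalling pathway.

Your fading movement could similarly come from dying neurons. You would wrongly conclude that transport winds down without an axon, and your complete tracks might come from weak expressers. More plasmid or a brighter marker wouldn't address that.

Change the blocker. The fragment serves for short readouts around 24–36 hours, but impairs viability too much for extended imaging. Try BFP-marked CRISPR knockout of AKAP9, delivered before plating, with at most 2 µg of total DNA. It lowers the protein by 48 hours and prevents initiation through 64, though either tool may also alter mitochondrial movement by impairing microtubule nucleation, so don't credit changes to the missing axon alone. Verify depletion at 48 hours, and compare survival with a non-targeting guide, judging viability independently of the mitochondrial signal.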